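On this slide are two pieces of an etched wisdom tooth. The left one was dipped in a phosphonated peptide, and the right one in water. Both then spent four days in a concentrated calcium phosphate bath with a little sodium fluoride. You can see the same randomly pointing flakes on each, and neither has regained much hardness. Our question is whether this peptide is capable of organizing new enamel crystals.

You cannot tell yet. Such a strongly supersaturated bath can bury even a good template, probably because mineral forms spontaneously and piles up everywhere. A little fluoride is no guarantee against that. So move fresh specimens into artificial saliva, change it daily, and allow about six days. Include uncoated and unmodified-peptide controls, which should gain little mineral. Then look in cross-section for aligned rods growing out of the enamel, and check that hardness returns. This advice rests on narrow laboratory evidence, so run your original bath alongside to see whether the medium matters.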